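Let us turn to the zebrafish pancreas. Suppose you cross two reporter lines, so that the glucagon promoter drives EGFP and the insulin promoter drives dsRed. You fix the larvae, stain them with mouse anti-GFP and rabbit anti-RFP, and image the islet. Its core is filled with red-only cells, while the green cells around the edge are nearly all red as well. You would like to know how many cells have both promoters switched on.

Ask first what you would see if that rabbit antibody also recognized EGFP, as some do. Green cells would acquire red staining, and dsRed-only cells would remain simply red. That is our islet, without any co-expression at all. So take siblings carrying only the EGFP transgene, apply every antibody, and image them identically. Red in their green cells cannot be dsRed. Only if they stay red-negative should you count the overlap as real. The evidence for this cross-reaction is limited and comes from cultured cells, so let those siblings tell you whether it affects your fish.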